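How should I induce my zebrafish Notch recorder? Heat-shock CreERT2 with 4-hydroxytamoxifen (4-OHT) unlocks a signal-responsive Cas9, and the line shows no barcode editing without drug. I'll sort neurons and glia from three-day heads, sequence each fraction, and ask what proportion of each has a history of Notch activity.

Leakiness worries most people, but your drug-free result covers that. Consider instead that you will interpret the absence of a mark, which also occurs wherever the marking tool hasn't yet worked. Soon after a mouse heart attack, an activation reporter misses most activated fibroblasts, probably through delay. Your equivalents are cells whose Cas9 stays locked, and they would pull both proportions down.

Use many mild pulses, since three widely spaced shocks hardly beat the roughly 20% editing from one. At 8 hours post-fertilization, give 35 minutes at 37°C, then 10 µM 4-OHT overnight. At 24 hours, load one embryo per PCR tube in 100 µl of that solution. Program sixteen repeats of 25 minutes at 37°C and 45 at 28.5°C, changing the drug after four. Evidence is sparse, but expect around 80% brain editing with no detectable survival cost. Deletions will be longer, so don't discard short amplicons.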